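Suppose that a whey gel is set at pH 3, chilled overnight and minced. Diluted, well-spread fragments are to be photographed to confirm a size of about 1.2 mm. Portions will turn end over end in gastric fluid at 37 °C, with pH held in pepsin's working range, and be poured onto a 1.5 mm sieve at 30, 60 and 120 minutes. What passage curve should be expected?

A protein gel might buffer the fluid and suppress pepsin, but pH control removes that concern. The weaker link is that size is measured in one physical state and used to predict behaviour in another. When small pieces cling together, an opening must admit the whole cluster, however fine its members.

Here the camera sees single fragments, while the sieve receives whatever survives the rotator. Predicting complete early passage is therefore optimistic. Limited evidence suggests roughly four fifths passing at the first two times, and nearly everything by two hours. The late rise could easily be credited entirely to proteolysis.

The probable explanation is that sticky pH 3 mince forms clumps which eventually separate, since equally fine pH 5 mince passes completely. To check, run separate imaging and sieving tubes for each time. Empty the imaging tube gently into a dish and photograph it immediately, without dilution, staining or rinsing. Turn watershed splitting off and measure each clump whole. Then disperse and photograph the same material. An intact-to-dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, would suggest clumping.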